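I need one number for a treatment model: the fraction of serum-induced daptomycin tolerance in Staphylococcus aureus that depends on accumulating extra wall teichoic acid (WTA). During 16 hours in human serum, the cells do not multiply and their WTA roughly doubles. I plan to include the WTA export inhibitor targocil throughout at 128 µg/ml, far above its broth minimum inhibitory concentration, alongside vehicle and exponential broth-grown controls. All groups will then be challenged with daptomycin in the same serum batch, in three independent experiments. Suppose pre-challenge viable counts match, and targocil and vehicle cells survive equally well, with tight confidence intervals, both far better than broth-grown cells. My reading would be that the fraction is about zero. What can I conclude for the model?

I need survival with and without the extra WTA. What I would have is survival with and without targocil, so the question is whether those are the same comparison.

Matched viable counts rule out unequal starting numbers, and the shared serum batch makes the daptomycin challenge comparable. The broth control shows that tolerance developed, and tight intervals exclude a large hidden difference between the serum groups.

Next, the targocil has to get from the tube to its target, the TarGH exporter. It is hydrophobic and sits in serum for 16 hours, where it could bind albumin and other proteins or come out of solution. Does 128 µg/ml cover that? If 99% were unavailable, I would have about 1 µg/ml left, roughly a typical broth inhibitory concentration. I don't know the free fraction, so I can't assume a comfortable margin. Nor does inhibiting growth in broth tell me what blocks export in non-dividing cells.

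Would anything in the experiment reveal a failure? Normally I would see growth in the presence of drug, but these cells don't multiply anyway. Matching counts are expected whether targocil works or does nothing. The doubling of WTA is known only without inhibitor, so treated cells may have doubled theirs too.

That leaves two explanations for equal survival: the extra WTA was prevented and was dispensable, or it accumulated anyway. The second is compatible with any fraction, including all of the tolerance. More replicates cannot separate them.

I can therefore conclude only that adding targocil did not reduce tolerance under these conditions, and I should not enter zero in the model. I will leave the fraction undetermined and measure WTA in purified walls, per cell, at the start and after 16 hours with targocil or vehicle. Using walls avoids counting precursor trapped inside. If targocil holds WTA near its starting level and survival is still unchanged, a value near zero becomes reasonable. If WTA still rises, this experiment supplies no number.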